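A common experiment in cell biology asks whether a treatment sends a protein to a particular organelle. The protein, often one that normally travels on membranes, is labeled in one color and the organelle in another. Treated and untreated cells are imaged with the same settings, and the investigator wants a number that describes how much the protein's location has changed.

Protein arriving on vesicles may stop beside its target, as Ral GTPases do at mitochondria after CCCP. Overlap and within-mask intensity can miss this, and dividing by a surrounding background ring can turn a gain into an apparent loss. Begin with intensity profiles across organelles under each treatment. If the peaks coincide, overlap suffices. If any treatment gives offset peaks, measure proximity in all conditions, for example by comparing distances from puncta to the nearest organelle edge with distances after random repositioning within the same region. Closeness does not prove contact.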